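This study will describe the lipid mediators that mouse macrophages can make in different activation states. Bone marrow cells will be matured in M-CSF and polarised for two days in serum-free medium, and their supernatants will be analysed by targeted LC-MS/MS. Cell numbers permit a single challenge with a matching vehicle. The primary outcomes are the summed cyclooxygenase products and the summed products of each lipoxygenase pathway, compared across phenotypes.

Challenge every phenotype with 1% v/v sterile-filtered Staphylococcus aureus-conditioned medium for 3 hours at 37 °C. This choice governs all the outcomes, because 15 minutes with 2.5 µM A23187 may elicit much less cyclooxygenase and 5-, 12- and 15-lipoxygenase product, understating capacity and hiding minor mediators.

Obtain one prepared lot, and deliver 15 µL per well in 1.5 mL PBS containing 1 mM calcium chloride. The vehicle is an equal volume of uninoculated broth. Collect each supernatant into 3 mL ice-cold methanol containing deuterated standards. After more than 2 hours at −20 °C, centrifuge, acidify and extract on C18.

Express amounts per unit protein, and confirm induction from the stimulated-to-vehicle ratio of each class before comparing phenotypes. Match animals by sex, as female cells may yield several times more. Platelet-activating factor falls outside this plan.

The advantage is provisional, and laboratories do not all agree on it. Review the first animal's ratios, post-challenge viability and a stimulus blank without cells, then adjust dose or time if necessary before fixing the protocol.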